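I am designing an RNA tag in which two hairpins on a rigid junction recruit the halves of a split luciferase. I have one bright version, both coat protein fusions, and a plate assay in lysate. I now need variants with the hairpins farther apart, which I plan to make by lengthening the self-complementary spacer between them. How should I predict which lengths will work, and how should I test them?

Most people would first multiply the added nucleotides by 33 degrees. That twist belongs to a base pair, though, and your spacer supplies both strands. The shortcut doubles the rotation and can make the darkest design look like the best.

1. Fold every complete tag and count the pairs added between the hairpins relative to your bright version. Start from half the added nucleotides. This count matters most.

2. Allow about 33 degrees and 0.28 nm per added pair.

3. Rank by rotation, then by distance. Expect a half turn, at roughly 8 to 12 added nucleotides, to be near background even with flexible protein linkers. Expect a full turn, at roughly 18 to 22, to recover part of the signal.

4. Build a series spanning at least 20 added nucleotides, such as 0 to 24 in steps of two, because junction geometry shifts those positions. A trough followed by a rebound supports an orientation effect, whereas distance alone predicts a steady fall.

5. Try both hairpin orders before altering stems or linkers. Order can decide whether a tag lights at all, while stem and linker changes are likely to gain little.

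6. Use low-affinity SmBiT to limit background, and report fold change over reporter without RNA. Single hairpins and a binding-defective mutant should stay dark. Include a flexible tag as a benchmark.

7. Titrate the RNA and compare designs at matched amounts, since an excess puts the two halves on different molecules.

8. Rescreen neighboring lengths whenever you change reporters, as bulkier fusions may prefer a slightly longer spacer.

This picture, including the two-nucleotide conversion, is inferred from luminescence and modeling in one scaffold family. Recount pairs for your own junction and check dark variants for misfolding. Do not halve lengths already stated in base pairs, or expect a rebound from unstructured spacers.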